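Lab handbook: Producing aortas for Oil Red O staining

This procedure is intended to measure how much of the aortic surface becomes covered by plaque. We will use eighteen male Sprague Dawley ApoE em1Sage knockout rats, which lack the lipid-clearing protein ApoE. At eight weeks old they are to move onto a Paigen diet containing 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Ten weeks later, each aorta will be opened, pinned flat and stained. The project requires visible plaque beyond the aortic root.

A schedule drawn up in haste would count on eighteen aortas at week ten, and there could be none. This diet kills young males of this line suddenly, within about two weeks. Outcomes vary between laboratories, so establish survival here first.

1. Confirm how much disease you need. Normal diet avoids these deaths and requires no pilot, but by six months of age it gives only mild root lesions. This project needs more.

2. Search our records for the same line, sex, age, recipe and feeding period. Good survival lets you proceed with monitoring, while diet-related deaths call for another feed. Disregard wild-type records, because wild-type males tolerate the diet.

3. If nothing matches, give the chosen feed to three or four knockouts for at least four weeks. House matched knockouts on normal diet alongside them, to help separate a diet effect from a colony problem.

4. Observe breathing and activity twice daily under approved humane endpoints. This lets you act on distress, although death can come unannounced.

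5. If any rat dies or becomes distressed, withdraw the feed and euthanize those at endpoints. Necropsy casualties promptly, before the tissues deteriorate.

6. After a failure, settle for normal diet or put a milder recipe through the same check. Try a 15% fat Paigen diet or a Western diet without cholic acid first.

7. If all stay well, begin the study with knockout controls on normal diet. Keep monitoring, because a small pilot can miss rare or late deaths.

New members often ask, "Can't I just buy the 15% version and be sure they'll live?" No. Fat is only a suspected trigger, and that recipe still contains cholesterol and cholic acid. Unless our records already support it, order enough for a pilot and hold back the eighteen until it passes.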